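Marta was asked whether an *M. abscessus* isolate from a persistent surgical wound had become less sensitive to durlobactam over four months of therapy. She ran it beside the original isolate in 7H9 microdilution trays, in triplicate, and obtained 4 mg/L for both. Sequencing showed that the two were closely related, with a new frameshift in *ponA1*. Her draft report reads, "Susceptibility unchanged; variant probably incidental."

That conclusion should be withdrawn for now. Marta's result is just what a resistant strain lacking PonA1 can produce. Losing this penicillin-binding protein barely moves the durlobactam MIC in liquid, yet can increase it more than sixteenfold on solid medium. Her triplicates show only that the liquid reading is reproducible.

She should repeat the comparison by agar dilution. That means spotting 15 µL of each culture, at OD600 0.05, onto 7H10 containing a twofold series from 1 to at least 128 mg/L. Drug-free wells and the type strain, expected near 8 mg/L, belong in the same run. After five days at 37 °C, she should find the lowest concentration that prevents visible growth. If the later isolate needs at least four times as much drug, and does so again in a separate run, susceptibility has fallen.

Until then, the report should say, "Resistance is suspected and cannot be excluded by broth testing. PonA1 loss confers high-level resistance on agar in laboratory strains. Its effect on treatment outcome is unknown."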